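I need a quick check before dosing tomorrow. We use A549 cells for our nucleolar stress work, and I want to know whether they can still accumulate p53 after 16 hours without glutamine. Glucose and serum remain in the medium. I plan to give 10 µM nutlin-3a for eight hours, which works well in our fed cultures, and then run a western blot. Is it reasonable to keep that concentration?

Yes, keep it. Carrying a dose over becomes a problem with polymerase I inhibitors such as CX-5461, which at 1 µM can fail to lower pre-rRNA once glutamine is gone. Nutlin-3a binds MDM2 directly, so it needs no fall in pre-rRNA and should still raise p53.

Treat fed and deprived cells with vehicle or your usual dose for eight hours. Blot p53 with a loading control, and compare each treated sample with its own medium's vehicle. A rise shows that the cells can still accumulate p53.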